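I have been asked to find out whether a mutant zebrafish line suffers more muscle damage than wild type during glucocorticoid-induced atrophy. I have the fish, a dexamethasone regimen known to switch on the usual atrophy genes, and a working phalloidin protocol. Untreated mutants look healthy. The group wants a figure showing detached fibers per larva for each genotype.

What would make a weakened fiber come loose? Presumably it needs a hard pull, and these animals mostly sit still. If I simply dose and fix, I could end up comparing zero with zero.

I will get them swimming first, with one hour at 39 °C when treatment ends. Tricaine must wait until afterward, just before fixation. Each genotype needs no-drug and no-heat controls, and I should see similar activity in both. The conditions are not firmly established, so I will tune them for light damage in dosed wild types, with undosed ones nearly untouched. My figure will specify detachment under heat challenge.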